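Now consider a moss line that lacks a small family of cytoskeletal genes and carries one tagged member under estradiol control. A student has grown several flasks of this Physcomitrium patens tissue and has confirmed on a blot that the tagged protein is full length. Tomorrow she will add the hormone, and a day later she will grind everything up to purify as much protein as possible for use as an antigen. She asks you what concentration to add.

She should use the customary high dose, 1 µM β-estradiol, for the 24 hours she has planned.

You might hesitate, because an XVE/LexA construct in a family knockout sometimes calls for much more delicate dosing. That happens when we ask how much activity each developmental process needs. The whole passage from mutant to nearly normal can lie below 1 nM, with a doubling of dose separating one state from the next. For that question we would crowd our plates between 0.02 and 1 nM and keep one at 1 µM to check the ceiling.

But what happens to her tissue? It goes into a mortar, and all she wants from it is protein. She has no intermediate states to resolve, so a row of faintly induced flasks would only cost her material.

Have her dilute a 10 mM stock 1:10,000 into the cultures, keeping a small portion with solvent alone. She can compare the two on a blot to confirm induction, then get on with the purification.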